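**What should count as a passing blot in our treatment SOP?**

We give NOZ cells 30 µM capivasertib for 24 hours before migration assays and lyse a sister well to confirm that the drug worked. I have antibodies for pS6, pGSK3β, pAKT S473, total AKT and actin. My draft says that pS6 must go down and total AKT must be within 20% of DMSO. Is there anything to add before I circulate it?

**Best answer**

A full day at 30 µM is the detail that stands out. Capivasertib is ATP-competitive, and that much exposure can reduce AKT protein itself, so your 20% clause could throw out successful treatments. I would write this instead:

"Pass if pS6/actin is below matched DMSO, confirmed by pGSK3β, with even actin. Lower total AKT is acceptable but is not required."

To attach numbers, run about three independent pilots under your exact conditions. Express every target as (band/actin with drug)/(band/actin with DMSO). Choose limits that admit the treated samples but exclude one DMSO replicate compared with another, and lock them before measuring migration. There is no standard amount of AKT loss to borrow.

Let those pilots decide the direction for pAKT too. Expect a rise, since the drug-bound kinase can be heavily phosphorylated while inactive, although decreases have been reported within this drug class. Avoid relying on pAKT/AKT, whose denominator may shrink.

Finally, check viability alongside. If actin fades with everything else, suspect underloading, degradation or dying cells.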